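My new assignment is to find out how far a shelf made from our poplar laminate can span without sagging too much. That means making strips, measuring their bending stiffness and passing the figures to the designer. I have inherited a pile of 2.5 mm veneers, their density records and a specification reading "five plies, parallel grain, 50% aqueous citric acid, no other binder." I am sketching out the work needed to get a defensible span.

A laminate's stiffness depends on its joints carrying shear, and with citric acid those joints form from the wood's own polymers in close contact. I therefore need acid on only one side of each interface. If I coated both for good measure, the plies could come apart, and my span would be calculated from defective strips.

I will mist the tops of plies one to four with 134 grams of solution per square metre, label those sides and keep every other surface free of spray. After six hours of drying at 60 °C, they go label upward beneath the untouched fifth ply. The platens stay at 180 °C for twenty minutes. Pressure is 1.5 MPa until minute 5, 3.0 until minute 15, 1.5 until minute 17.5 and 0.5 to the end.

These settings are not optimised, and the warning about two coats rests on qualitative evidence. I will verify intact edges and a dry shear strength of at least 1 N/mm² before bending anything. The resulting span will apply to dry service only, since wet bonding needs separate testing.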